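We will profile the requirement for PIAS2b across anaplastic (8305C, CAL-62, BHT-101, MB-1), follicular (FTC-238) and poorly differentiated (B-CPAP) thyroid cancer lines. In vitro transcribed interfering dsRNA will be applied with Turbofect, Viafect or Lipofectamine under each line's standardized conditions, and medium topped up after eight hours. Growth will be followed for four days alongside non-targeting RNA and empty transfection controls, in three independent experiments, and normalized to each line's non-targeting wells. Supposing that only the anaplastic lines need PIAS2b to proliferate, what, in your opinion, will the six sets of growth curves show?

Transient silencing was worked out in readily transfected, dividing cultures, and it relies on the RNA getting in, the cells tolerating it, and knockdown lasting long enough to affect growth. Your six lines are adherent, proliferating carcinoma cultures, so they fit reasonably well, and four days is within the usual silencing window.

My first thought is that different lines and reagents could give unequal delivery or stress. Normalizing to each line's non-targeting wells removes most of the reagent toxicity, and the empty transfections show what the RNA itself adds. Poor delivery could hide a dependence, but it would have to fail badly in an anaplastic line to erase the effect, which is unlikely under conditions already standardized for each. In FTC-238 and B-CPAP, your supposition predicts no effect however good the delivery, although you would need to confirm knockdown to argue backwards from their curves.

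In vitro transcribed RNA can also slow growth by triggering innate sensing through 5′ triphosphates. To distort the pattern, the targeting RNA would have to be much more stimulatory than a control made the same way, and nothing here suggests that.

I would expect the silenced 8305C, CAL-62, BHT-101 and MB-1 cultures to track their controls for roughly the first day or two, then flatten or fall increasingly behind, ending clearly below their non-targeting wells on day four. The depth will vary with knockdown and doubling time. FTC-238 and B-CPAP should grow much like their controls, with normalized values staying near one.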